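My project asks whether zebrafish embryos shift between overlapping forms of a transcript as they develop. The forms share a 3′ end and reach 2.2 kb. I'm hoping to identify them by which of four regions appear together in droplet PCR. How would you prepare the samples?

Copy high-quality, DNase-treated RNA using SuperScript IV and one gene-specific primer downstream of every region, then partition at under 20% positive droplets. Routine preparations can make long transcripts look short: hexamers separate regions, and four-region one-step assays can overlook them.

This approach is established for one liver transcript family, and labs' results differ, so test it on a nearly intact synthetic copy of your longest form. If Poisson-corrected integrity falls well below electrophoresis, verify that standard, then change priming or workflow and retest. With agreement, proceed to embryos.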